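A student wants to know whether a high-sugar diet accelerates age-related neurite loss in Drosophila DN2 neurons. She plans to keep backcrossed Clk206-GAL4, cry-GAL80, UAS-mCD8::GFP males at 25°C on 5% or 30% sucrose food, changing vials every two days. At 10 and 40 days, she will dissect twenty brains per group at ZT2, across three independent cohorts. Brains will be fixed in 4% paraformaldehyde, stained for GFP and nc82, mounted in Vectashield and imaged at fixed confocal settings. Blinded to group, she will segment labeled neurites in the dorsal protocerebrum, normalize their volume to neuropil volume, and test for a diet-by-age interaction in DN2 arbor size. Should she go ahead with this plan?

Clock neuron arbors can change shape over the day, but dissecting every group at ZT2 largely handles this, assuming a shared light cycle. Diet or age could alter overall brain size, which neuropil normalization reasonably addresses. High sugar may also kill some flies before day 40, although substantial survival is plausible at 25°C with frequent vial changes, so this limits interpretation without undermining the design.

That leaves the identity of the fibers. Segmentation will count everything green in the dorsal protocerebrum, so what shows that it all belongs to DN2s? The genotype works by subtraction: Clk206-GAL4 labels several clock groups, and cry-GAL80 is meant to remove the CRY-positive ones. This depends on the balance of GAL80 and GAL4 in each cell, and nothing in her plan tests it.

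Reasoning cannot say whether the subtraction succeeds. Experimental evidence on this combination, though sparse, indicates that it can fail in whole groups, with the CRY-positive s-LNvs and DN1as remaining labeled beside the DN2s. Both have dorsal arbors, which nc82 cannot tell apart from DN2 branches. With only two DN2s per hemisphere, these neighbors could supply much of the volume, and their response to sugar or age could create an interaction or hide one.

She should change the plan in two ways. First, she should stain for PER and PDF and treat every cell type of the parent driver as present until she sees that it lacks GFP. Second, she should exclude the s-LNv and DN1a arbors by their staining and known anatomy, scoring only separable DN2 branches.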